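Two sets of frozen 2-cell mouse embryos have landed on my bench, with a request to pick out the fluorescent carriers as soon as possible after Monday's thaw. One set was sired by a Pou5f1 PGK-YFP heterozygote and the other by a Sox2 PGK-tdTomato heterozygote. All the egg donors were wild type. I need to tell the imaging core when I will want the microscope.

I should book two sessions, sorting the Pou5f1 set as morulae and the Sox2 set around embryonic day 4.5. Despite the shared PGK promoter, each reporter can wait for strong zygotic expression of its host, around eight cells for Pou5f1 and the blastocyst for Sox2. One early session would miss Sox2 carriers, while one late session would needlessly delay the Pou5f1 sort. These timings rest on limited evidence, so I will check that about half of each set glows and genotype a few bright and dark embryos.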